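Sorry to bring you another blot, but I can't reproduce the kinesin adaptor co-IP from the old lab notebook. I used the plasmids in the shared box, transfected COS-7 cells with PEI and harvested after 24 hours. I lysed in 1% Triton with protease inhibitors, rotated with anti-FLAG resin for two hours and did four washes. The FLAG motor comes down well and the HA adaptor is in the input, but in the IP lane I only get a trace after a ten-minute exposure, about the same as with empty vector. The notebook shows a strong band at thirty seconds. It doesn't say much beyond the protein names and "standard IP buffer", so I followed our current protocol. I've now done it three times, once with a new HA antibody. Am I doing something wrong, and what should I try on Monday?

Your technique sounds fine. My best bet is that your plasmids or buffer differ from the originals, so I wouldn't repeat it unchanged. In order, I'd suspect:

- The constructs differ. Full-length kinesins often fold up and bind adaptors poorly, and the notebook may have used a truncation, an open mutant or another isoform. Send both plasmids for whole-plasmid sequencing and ask the author for the old maps.
- The buffer is too harsh. Try 25 mM HEPES pH 7.4, 100 mM KCl, 2 mM MgCl2 and 0.2% Triton, with protease and phosphatase inhibitors. Keep it cold and do three quick washes.
- A subunit is missing. If this is kinesin-1, many adaptors bind through the light chain, so cotransfect it.

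On Monday, send off the plasmids and transfect enough to compare both buffers, each with an empty vector control. Add a known partner of the motor if you have one, and light chain if relevant. Save the unbound fraction and first wash, since adaptor washing off motor beads but not control beads suggests a short-lived complex.

If that fails, try a tail construct or crosslink the cells in PBS with 1 mM DSP for 30 minutes, quenching with Tris. Also check whether the old blot had an empty vector lane, because without one that strong band could have been background.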